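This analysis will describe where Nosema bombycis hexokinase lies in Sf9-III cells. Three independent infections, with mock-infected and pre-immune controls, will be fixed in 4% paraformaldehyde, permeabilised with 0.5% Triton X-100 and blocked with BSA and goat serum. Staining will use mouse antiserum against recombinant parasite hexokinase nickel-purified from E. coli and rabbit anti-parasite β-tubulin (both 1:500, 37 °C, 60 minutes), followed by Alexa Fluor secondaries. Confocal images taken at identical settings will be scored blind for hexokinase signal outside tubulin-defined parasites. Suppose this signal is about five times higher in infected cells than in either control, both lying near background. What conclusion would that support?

Signal outside the parasites could represent exported enzyme or antibody bound to something else. The first possibility to weigh is recognition of Sf9 hexokinase or another host protein by the polyclonal antiserum. Mock-infected cells contain those proteins and receive the same antiserum, yet lie near background. Infection would have to raise a barely detectable cross-reacting protein at least fivefold to explain the result. Antibodies against E. coli chaperones carried through nickel purification could in principle recognise induced host stress proteins, but their relatives are already abundant in uninfected cells and should have produced some mock staining. This explanation is unlikely, and the pre-immune control also argues against general stickiness of infected cells or bleed-through from the tubulin channel.

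A second concern is that tubulin staining might miss some parasites, particularly mature spores, whose walls exclude antibodies. Signal on these would be scored as external. However, the wall would also exclude antibodies from internal hexokinase, and any surface staining would appear as recognisable ovals or rings, easily distinguished from signal spread through the host cell.

Finally, enzyme might leak from parasites during preparation. Paraformaldehyde crosslinks proteins before Triton opens the membranes, so little should move. Raising the signal fivefold across the larger host compartment would require substantial escape, which is improbable with this order of steps.

The result supports the conclusion that N. bombycis hexokinase is present in the host cell outside the parasites, consistent with secretion during intracellular growth. It can be assigned to host cytoplasm or nucleus according to where it lies in the confocal sections. The images do not establish the route of export, whether the enzyme is active there, or what it does to host metabolism.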